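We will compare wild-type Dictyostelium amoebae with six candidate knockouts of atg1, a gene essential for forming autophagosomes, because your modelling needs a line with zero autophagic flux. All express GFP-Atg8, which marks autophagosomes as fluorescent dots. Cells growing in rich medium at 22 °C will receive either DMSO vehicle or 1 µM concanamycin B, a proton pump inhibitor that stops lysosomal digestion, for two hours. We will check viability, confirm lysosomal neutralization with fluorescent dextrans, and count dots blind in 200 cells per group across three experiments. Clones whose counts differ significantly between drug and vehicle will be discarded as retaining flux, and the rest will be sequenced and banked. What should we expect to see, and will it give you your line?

Wild-type cells should accumulate GFP-Atg8 dots in concanamycin, because autophagosomes keep forming while their destruction stops. A true knockout should show no such accumulation, but we need to consider whether its count would really stay still.

Dying cells or an ineffective drug could mislead us, although the viability and dextran checks cover both. The identity of the dots is harder. Dictyostelium lacking Atg1 collects GFP-Atg8 in ubiquitinated protein aggregates, so a real null can have bright dots without any autophagosomes. Concanamycin also disturbs endosomes, the contractile vacuole and cellular pH regulation. If that stress enlarges, splits or adds aggregates, the count changes with no flux at all. We cannot be sure it will, but blind counting would not distinguish it from autophagy.

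The statistical rule could amplify this. If we pool 600 cells per condition, with a standard deviation of perhaps two dots, a difference of only about a quarter of a dot becomes significant. If we properly use the three experiments as replicates, power is low and a leaky clone can pass. Even with a valid 5% test, six true nulls give roughly a one-in-four chance of discarding at least one.

Rich medium could also conceal residual activity, since growing cells have modest autophagy. A partly functional clone might add too few dots in two hours to register. Sequencing would catch an intact gene among the survivors, but could not recover a good clone already thrown away.

We should expect an increase in wild type and persistent aggregates in the knockouts, and we are fairly sure that counts alone cannot certify zero flux. We should keep and sequence all six before discarding any, then test confirmed disruptions under starvation by immunoblotting for free GFP released from a cytosolic autophagy cargo reporter, alongside wild type. A clone with a disrupted gene and no detectable cleavage is the line to bank for modelling, even if the drug shifts its dot count.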